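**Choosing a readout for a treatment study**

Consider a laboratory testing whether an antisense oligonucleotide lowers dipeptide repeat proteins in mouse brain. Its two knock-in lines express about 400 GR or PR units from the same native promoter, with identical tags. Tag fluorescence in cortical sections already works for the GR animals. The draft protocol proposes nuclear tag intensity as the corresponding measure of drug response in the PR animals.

The combination of a long PR tract and a native promoter should prompt caution. Such protein can be undetectable in sections even before treatment, leaving no signal for a drug to reduce. Neither successful GR staining nor the nuclear appearance of short, overexpressed polyPR validates this endpoint. Substituting a repeat antibody may fail too, since it also depends on accessible epitope after fixation.

Establish a baseline in untreated, unfixed tissue. Amplify the shared region between an upstream exon junction and the tag by quantitative RT-PCR, and calculate 2^(−ΔΔCt) against a housekeeping gene and one reference line. Most importantly, measure denatured protein. Homogenize in RIPA buffer with 2% SDS, sonicate, clear at 13,000g for 20 minutes at room temperature, and apply a PR electrochemiluminescence immunoassay. Wild-type extract defines background, and GR extract tests specificity. Comparing PR amounts with GR amounts requires calibration.

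Because evidence for this staining failure is limited, pilot both antibodies. Retain imaging only if untreated PR sections exceed wild-type background. Otherwise, follow treatment response in lysate.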